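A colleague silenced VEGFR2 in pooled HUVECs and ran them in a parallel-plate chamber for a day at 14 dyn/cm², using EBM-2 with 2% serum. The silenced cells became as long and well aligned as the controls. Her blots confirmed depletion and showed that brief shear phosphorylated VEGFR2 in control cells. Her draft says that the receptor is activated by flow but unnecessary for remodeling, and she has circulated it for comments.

Images like these arise from cells responding to shear within a particular medium, and that medium can change which receptors they need. In low-serum EBM-2, HUVECs remodel despite VEGFR2 knockdown. In M199, the same knockdown hinders both orientation and lengthening, whether or not supplements are present. Her observation is credible, but her conclusion is too broad. The phosphorylation blot cannot validate the choice of medium, since activation occurs even where the receptor is unnecessary.

She should run control and silenced cells from the same pool in both bases, each with 2% serum, switching four hours before a day at 15 dyn/cm². Tie-2 siRNA belongs in both arms, where it should impair remodeling. With one summary per channel for each outcome, she should then test whether medium and knockdown interact.

The medium effect is unexplained and has little independent support, so her own comparison matters. Spiking EBM-2 with VEGF is not an established shortcut. For now, her claim should end with “in EBM-2 with 2% serum.”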